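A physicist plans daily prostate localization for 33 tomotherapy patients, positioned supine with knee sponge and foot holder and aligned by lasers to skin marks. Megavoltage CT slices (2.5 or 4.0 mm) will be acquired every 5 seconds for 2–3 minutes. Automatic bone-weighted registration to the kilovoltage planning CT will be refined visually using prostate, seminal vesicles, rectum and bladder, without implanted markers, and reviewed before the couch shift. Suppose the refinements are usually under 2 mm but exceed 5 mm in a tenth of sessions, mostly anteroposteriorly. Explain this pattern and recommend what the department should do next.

The obvious reading is that the prostate moves relative to the pelvis. Bone registration removes most of the setup error left by skin marks, so the refinement mainly represents internal displacement. The gland lies directly in front of the rectum, where occasional gas or stool can shift it anteroposteriorly by over 5 mm, with bladder filling contributing less.

What could undo this is the modest soft-tissue contrast of megavoltage CT, since without markers the refinements include observer error. However, that error is roughly 2 mm or so in the axial plane, and would seldom produce reviewed shifts above 5 mm when most are under 2 mm. Slice thickness mainly limits superior-inferior precision, and drift during a scan of 2–3 minutes is usually only around a millimetre. These effects blur the small corrections, but explain the large, directional ones poorly.

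The department should continue daily imaging with soft-tissue refinement, because bone alignment alone would leave the target over 5 mm out in about one session in ten. It should reinforce consistent bowel and bladder preparation, and have patients with marked rectal distension empty the rectum before rescanning. Repeated shifts in one direction should prompt review of that patient's planning CT and possibly replanning. Margins must still cover residual matching error and motion during treatment.

The straightforward reading holds: the large refinements mostly reflect real prostate displacement, driven chiefly by rectal filling.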